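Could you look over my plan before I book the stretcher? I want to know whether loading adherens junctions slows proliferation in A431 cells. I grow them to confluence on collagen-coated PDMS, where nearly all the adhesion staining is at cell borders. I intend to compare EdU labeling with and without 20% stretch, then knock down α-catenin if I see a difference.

Include a focal adhesion kinase (FAK) inhibitor from the outset, and do your knockdown in its presence. Even cells with almost no visible matrix adhesions can activate FAK when stretched. Because FAK encourages proliferation, your first comparison could come out flat and persuade you to abandon a real junctional effect.

Book enough chambers to run four treatments both stretched and unstretched: vehicle, PF-573228, drug with control siRNA, and drug with α-catenin siRNA. After about 40 hours at confluence, pretreat for two hours, trying 10 µM first. Keep the drug on during six hours of stretch and two further stretched hours with 10 µM EdU. Use extra chambers to see whether basal phospho-Tyr925 FAK rises and whether your dose prevents that.

Repeat at least four times and compare the logarithms of the stretched-to-unstretched EdU ratios. A hidden brake predicts a ratio around one in vehicle, lower with drug, and back around one when α-catenin is also depleted.

Not every lab sees this pattern, so verify it in your cells with an independent means of blocking FAK.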